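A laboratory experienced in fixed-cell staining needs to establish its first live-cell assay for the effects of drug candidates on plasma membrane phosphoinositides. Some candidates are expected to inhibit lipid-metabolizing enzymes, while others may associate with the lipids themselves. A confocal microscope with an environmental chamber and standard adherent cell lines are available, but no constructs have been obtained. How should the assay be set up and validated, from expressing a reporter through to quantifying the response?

Start with PH-PLCδ1-GFP, which reports PI(4,5)P2, and measure its movement from plasma membrane to cytosol. Obtain it from Addgene along with a red membrane marker such as Lyn11-mCherry and the nonbinding R40L mutant. Add Tubby-C for confirmation, since the PH domain also binds IP3, and P4M-SidM for PI4P or PH-Btk for PIP3 as your targets require.

- Seed HeLa or COS-7 cells in 35 mm glass-bottom dishes. Transfect at 60 to 70% confluence with 0.5 to 1 µg total DNA and image 18 to 24 hours later. Choose dim cells, because excess reporter shields the lipid.
- Use phenol red-free medium at 37 °C with CO2 or HEPES, warming the chamber for an hour to prevent drift. Image a middle section at 60× every 10 to 30 seconds, with much less laser power than for fixed cells.
- Record two minutes of baseline, add prewarmed compound with final DMSO around 0.1%, and follow for 30 minutes. Include vehicle, and check compound fluorescence on untransfected cells.
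- Validate with 5 µM ionomycin in calcium-containing medium, which should release the PI(4,5)P2 probes within minutes. Use 100 nM GSK-A1 for plasma membrane PI4P, and growth factor followed by 100 nM wortmannin in serum-starved cells for PIP3.
- Define the membrane from the red channel, subtract background, and normalize each cell's membrane-to-cytosol ratio to its baseline. Collect 15 to 30 cells per condition on each of three days, treat days as replicates, and fit dose-response curves. Score rounding or blebbing cells separately.

An active PI(4,5)P2 binder can leave the reporter in place, probably because the probe outcompetes it. Retest suspected binders that score negative after lowering PI(4,5)P2 partway, for example with a weakly expressed membrane-targeted 5-phosphatase. Look for a larger compound-induced drop than with inactive enzyme. How much this helps in mammalian cells is uncertain, so check it with a known cell-permeant binder.

Reporter loss alone cannot separate your two drug classes, because depletion and headgroup masking can both release the probe. Follow hits with lipid mass spectrometry and a liposome binding assay using purified probe. A synthesis inhibitor should lower the lipid without affecting liposome binding, whereas a lipid binder can displace the probe with no enzymes present (keep probe and target lipid low). Phosphatase or PLC inhibitors may change little at rest, so also test their effect on agonist-induced depletion and recovery.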